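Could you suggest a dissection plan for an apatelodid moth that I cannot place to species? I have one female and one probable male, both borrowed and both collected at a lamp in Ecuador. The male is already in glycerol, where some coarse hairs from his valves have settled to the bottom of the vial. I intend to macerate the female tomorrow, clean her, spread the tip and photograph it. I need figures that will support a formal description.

Take your first publishable photographs before you clean or spread anything. The hairs in that vial suggest that your male sheds setae. In Mimallonidae, similar setae can lodge in pouches near the female's papillae anales, and simply extending her can drive most of them out. The evidence is slight and may not apply to your family, but you have no spare female.

Photograph the male's loose hairs today. Tomorrow, using different tools and a fresh dish, submerge the macerated female in dilute ethanol. Leave the tip withdrawn, inspect it, and make ventral and dorsal focus stacks. Record any filled pockets by the animal's left and right.

Next, ease the segments out with rearward brush strokes under the microscope. Put anything released into a separate microvial for each side, then shoot matching views to see what moved. Compare the length, thickness and shape of recovered setae with those of both sexes. A match with his suggests transfer, but does not prove that they are one species. If you find no pouches or lodged material, finish normally.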